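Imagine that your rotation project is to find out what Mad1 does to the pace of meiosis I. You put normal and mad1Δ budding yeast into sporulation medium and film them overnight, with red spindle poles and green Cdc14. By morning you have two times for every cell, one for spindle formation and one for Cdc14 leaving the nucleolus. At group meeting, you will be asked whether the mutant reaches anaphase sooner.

Cdc14 release often comes ahead of metaphase I kinetochore splitting in cells lacking Mad1 or Mad2. Think about what that means. Your supposed anaphase signal can appear before metaphase has begun, making the mutant look faster than it is.

So watch cohesin instead. Tag Rec8 green and the kinetochore protein Mtw1 red, and call anaphase at the first frame where most Rec8 abruptly goes and stays gone. Don't wait for all of it, because the pool around the centromeres survives until meiosis II. Check your cutoff against poleward movement in each genotype, then apply one rule to everybody.

Your starting point needs attention too. These mutants take longer to get from prophase exit to metaphase, and a clock started at spindle formation may miss that. Start when the scattered kinetochores gather. Measure from gathering to splitting, then from splitting to Rec8 loss, and show both intervals with their sum.

Why does the order reverse? We don't know. Release may be early, splitting may be late, or both may contribute.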